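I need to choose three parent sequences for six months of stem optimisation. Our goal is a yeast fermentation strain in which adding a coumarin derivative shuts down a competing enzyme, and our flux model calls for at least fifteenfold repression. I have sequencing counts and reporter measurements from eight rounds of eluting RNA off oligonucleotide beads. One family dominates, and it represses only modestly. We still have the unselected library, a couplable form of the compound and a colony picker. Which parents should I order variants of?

Hold the order, because your shortlist may lack the best parent. Every sequence you enriched had to pair with the bead oligonucleotide. Aptamers that use the docking region in their own structure were penalised each round, so abundance is a poor guide to repression.

Take the unselected library through roughly ten rounds of column SELEX. Preclear on blank resin, bind to compound-coupled resin, wash with twelve column volumes and elute with around 500 µM free compound, solubility permitting. Save every round.

Put rounds six, eight and ten into your reporter, presort for expression without compound, and read 100 clones from each. Then pick many hundreds more from the later pools, even if nearly everything looks dead. This matters most, because columns reward binding and any strong switches may be scarce.

Choose parents from either source by fold repression after retransformation, and vary the length and stability of their closing stems. The case for a superior column parent rests on little evidence, so keep your dominant family as the benchmark.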